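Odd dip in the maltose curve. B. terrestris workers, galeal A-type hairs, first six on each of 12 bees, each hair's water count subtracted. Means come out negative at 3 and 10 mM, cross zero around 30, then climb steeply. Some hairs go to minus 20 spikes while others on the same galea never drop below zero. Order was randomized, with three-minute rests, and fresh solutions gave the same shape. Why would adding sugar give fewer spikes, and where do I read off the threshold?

My best bet is that the dip comes from hairs 4 to 6, counting from the tip. They tend to fire more to water than hairs 1 to 3, and maltose probably suppresses that firing before it drives much of a sugar response. A hair at minus 20 must have given at least 20 spikes to water, whereas one that is silent in water can't go negative. Averaging the two kinds would give your dip.

You can check this in your existing data. Plot raw counts for each hair, grouped by water response and position, and look for these patterns:

- Real suppression shows as repeatable water firing, probably mostly in hairs 4 to 6, that falls at 3 and 10 mM. Insect water cells are inhibited by solutes, but 3 mM is low for a purely osmotic effect.
- An inflated blank shows as one high water count that doesn't repeat, especially if water always came first, outside the randomization. Use the mean of several interspersed blanks instead.
- Mismatched electrolyte is possible if the blank and sugars have different diluents. Make them all from one batch.

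Don't read the threshold at 30 mM, since that crossing may just be where lost water spikes equal gained sugar spikes. The water spikes can't be reliably sorted from the main sugar neuron's, and neither subtraction nor an additive position term removes a background that changes with concentration. If the positional pattern holds, use hairs 1 to 3 in every bee, and otherwise whichever positions are quiet in water. Say that the threshold applies to them, and show the others separately. Set a criterion, such as five spikes above water if that clears the blank variation, interpolate each bee's crossing on log concentration, and report the geometric mean and confidence interval across bees.

To confirm, run two or three bees with water before, during and after the series, noting each hair's position. Add 10 and 100 mM of a solute that doesn't excite your quiet hairs (try lactose), since equal suppression at matched concentration would point to osmolarity. Classify hairs on one blank and subtract the others, because selecting and subtracting the same high count creates a dip by itself.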